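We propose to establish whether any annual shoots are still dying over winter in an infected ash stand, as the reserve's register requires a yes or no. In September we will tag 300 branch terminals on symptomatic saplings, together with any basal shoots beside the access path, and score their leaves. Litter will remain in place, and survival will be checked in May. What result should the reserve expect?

Adding whatever grows beside a path mixes kinds of shoot, and a summary can then reflect where one sampled as much as what happened. Replication origins in DNA similarly seem stronger when the measured site moves closer to the peak of their signal. Here, vigorous collar sprouts with over 20 leaves may well survive better than branch shoots and depress the pooled mortality.

That would matter if the percentage were being used to grade damage or compare stands. The register asks only whether any shoots die, and extra survivors cannot erase a death among the 300 terminals.

With so many ordinary shoots on symptomatic trees, I expect the answer to be yes. I support the plan as written: check the tags in May and report whether deaths occurred.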